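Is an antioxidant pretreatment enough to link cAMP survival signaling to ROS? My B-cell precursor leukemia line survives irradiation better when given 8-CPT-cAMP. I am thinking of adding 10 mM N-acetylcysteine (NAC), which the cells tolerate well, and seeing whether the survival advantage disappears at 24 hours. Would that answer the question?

You would probably see the advantage vanish and wrongly credit ROS. NAC and 8-CPT-cAMP are each tolerated, but together they drive these cells into apoptosis, apparently independently of scavenging. At your dose, expect to lose a third or more without any radiation.

Pretreat for an hour with 100 μM ascorbate instead, and verify that it lowers ROS. First compare unirradiated cells given vehicle, agonist, scavenger or both. If the pair kills clearly more than either component, choose another scavenger, because subtracting that death will not make the result interpretable.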